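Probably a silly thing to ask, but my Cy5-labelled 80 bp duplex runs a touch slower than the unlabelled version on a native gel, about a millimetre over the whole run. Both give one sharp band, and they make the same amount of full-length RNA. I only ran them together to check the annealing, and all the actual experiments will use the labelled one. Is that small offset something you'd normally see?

Yes, that's entirely normal. Cy5 and its linker add a little bulk and alter the charge slightly, which is enough to slow an 80 bp duplex by a millimetre or so on a native gel.

One sharp band from each suggests that the annealing worked, and equal yields of full-length RNA show that the dye isn't getting in the way of transcription. Go ahead with the labelled duplex, and use an untranscribed sample of it as the reference lane when judging shifts, since the unlabelled version will always run slightly ahead.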